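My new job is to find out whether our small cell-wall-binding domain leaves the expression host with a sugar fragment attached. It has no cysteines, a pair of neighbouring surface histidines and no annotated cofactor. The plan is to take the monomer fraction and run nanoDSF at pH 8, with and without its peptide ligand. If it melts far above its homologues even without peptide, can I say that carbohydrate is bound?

Disulfides would be the standard rival explanation for a very stable little domain, but without cysteines there can't be any.

I notice, though, that I'd be identifying a passenger from an effect that many passengers share. Any partner that binds the folded protein better than the unfolded chain raises Tm, whether or not it has anything to do with the protein's function.

Sugar comes to mind because of the biology. Yet adjacent histidines at pH 8 could grip a metal ion from our reagents and give the same high reading. I could spend weeks hunting a glycan that isn't there.

I mustn't dismiss stripping just because this isn't a metalloprotein: it can still have caught zinc or another metal that may be boosting its Tm. I'll set aside an untreated half, then give protein, peptide and buffer separate one-hour incubations with buffer-equilibrated Chelex, about 50 mg/mL. Once the resin is out and pH and concentration match, I'll run triplicate melts side by side. A clear fall, reproduced by 1 mM EDTA and reversed by adding metal back, would point to metal. Chelation leaves organic ligands behind, so if Tm stays high with both resin and EDTA, I'll go on to test directly for carbohydrate.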